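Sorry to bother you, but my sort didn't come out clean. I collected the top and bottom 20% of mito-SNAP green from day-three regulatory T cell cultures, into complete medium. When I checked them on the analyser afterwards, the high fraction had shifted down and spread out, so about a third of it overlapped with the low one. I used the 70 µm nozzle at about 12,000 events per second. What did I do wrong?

You may have done nothing wrong. My best bet is that the high fraction lost signal after sorting, through dye washout or mitophagy. Cells that retain free substrate look bright, then dim unevenly in fresh medium. Mitophagy sends labelled protein to lysosomes, where it is degraded and acid can quench Oregon Green. This can dim some activated CD8 T cells within 30 to 60 minutes at 37°C, though Tregs may differ.

After labelling, wash three times in cold buffer, sort and collect cold, and recheck promptly. If you are sorting on new synthesis, skip the warm washout, provided your cells clearly exceed a control blocked just before labelling. If you are sorting on turnover, first rest them warm for at least two hours.

There are three other causes to consider, in this order:

- The sort may have stressed the cells. Day-three blasts are large and fragile, so try the 100 µm nozzle at about 20 psi and 3,000 to 5,000 events per second, and include a viability dye in the recheck.
- The high gate may have enriched for doublets, which separate into dimmer single cells. Filter just before sorting, add 1 to 2 mM EDTA, and gate singlets on both forward and side scatter.
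- If the cells sat warm for hours, division would also lower the signal.

To tell these apart, sort a small pilot and rerun both fractions immediately on the sorter itself. Then read them on the analyser, straight away and after an hour at 37°C with and without 20 nM bafilomycin A, always alongside unsorted labelled cells.

Fading that bafilomycin slows suggests mitophagy, and fading it leaves unchanged favours dye washout, while dim cells with low forward scatter or viability staining indicate damage. Immediate overlap among healthy cells points to doublets or sorting errors, so check the drop delay and use purity mode. Overlap only on the analyser means that its settings or resolution differ.

Some drift towards the middle is normal, because cells selected from a tail were partly there through measurement noise. With a narrow or dim starting peak, that alone could explain your result. If overlap persists, take the top and bottom 10% within a narrow forward scatter gate, which also limits sorting by size. Your existing fractions may still be usable as enriched populations if viability is good and their medians remain well separated.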